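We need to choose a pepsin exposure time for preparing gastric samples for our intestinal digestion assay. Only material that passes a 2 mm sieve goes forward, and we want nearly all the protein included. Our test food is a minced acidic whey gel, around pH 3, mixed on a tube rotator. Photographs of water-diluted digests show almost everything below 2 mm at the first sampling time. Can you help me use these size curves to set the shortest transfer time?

Set the transfer time from measured sieve passage and photographs of undisturbed digests. Your acidic gel is likely to be sticky, and its clumps can survive rotation but separate in water. The present curves could make you transfer too early, leaving protein on the sieve and making intestinal digestibility look low.

Prepare two tubes for each candidate time, with replicates. Tip one gently into a dish and photograph it immediately, adding nothing. Tilt it to identify clumps, and measure each whole, with watershed off. Use d = 2√(area/π) to obtain the area share above 2 mm. Then disperse it and take another photograph to see whether the oversize objects were made of small fragments.

Sieve the second tube with a fixed, minimal rinse. Passage equals 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Choose the earliest time at which passage is nearly complete, and check that the intact images agree.

That time applies only to your mixing method, since stronger agitation may separate clumps sooner. The imaging comparison is still unproven, so start with a small trial run.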